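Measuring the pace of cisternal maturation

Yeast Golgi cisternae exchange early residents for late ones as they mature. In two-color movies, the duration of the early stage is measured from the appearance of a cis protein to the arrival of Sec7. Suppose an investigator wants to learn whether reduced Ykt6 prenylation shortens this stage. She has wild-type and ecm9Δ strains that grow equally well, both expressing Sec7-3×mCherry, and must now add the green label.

The timing is trustworthy only if the early label reports equally in both strains. Avoid Anp1 and Mnn9. These mannosyltransferase subunits may resist tagging in ecm9Δ despite its normal growth, and they are depleted from its Golgi. A faint cisterna crosses the detection threshold late, making the early stage seem short. Choose outside the mannosylation pathway, beginning with Yol107w-3×EGFP, which this mutant tolerates. Because its cis specificity remains uncertain, confirm overlap with Anp1 in wild type. Then compare total and punctate fluorescence between strains before timing any events.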